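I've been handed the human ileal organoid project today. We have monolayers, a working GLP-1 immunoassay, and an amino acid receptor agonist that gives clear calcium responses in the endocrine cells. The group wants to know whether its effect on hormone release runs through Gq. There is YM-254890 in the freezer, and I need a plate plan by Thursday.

The natural first move is to drive release with forskolin/IBMX and see whether YM removes the agonist's effect. But in GLUTag cells, YM cuts forskolin/IBMX-evoked secretion by itself, even at 100 nM. If that happens here, I could mistake a weakened stimulus for a blocked receptor. Release evoked by 300 nM of the phorbol ester PMA is spared in that line, so PMA is my leading candidate.

That knowledge covers one cell line and one inhibitor, so my first plate gets no agonist. I'll run buffer, PMA, 50 mM KCl, and forskolin/IBMX, each with and without YM, and keep a stimulus that works and is spared. I'll set the dose by calcium blockade, starting near 100 nM with 20 minutes of pretreatment.

Next I need to see that the agonist's effect is detectable under that stimulus. Then I'll work out 100 × (stimulus with agonist / stimulus alone − 1) for vehicle and YM separately, across independent cultures, keeping the raw concentrations beside it. A smaller effect under YM would point toward Gq.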